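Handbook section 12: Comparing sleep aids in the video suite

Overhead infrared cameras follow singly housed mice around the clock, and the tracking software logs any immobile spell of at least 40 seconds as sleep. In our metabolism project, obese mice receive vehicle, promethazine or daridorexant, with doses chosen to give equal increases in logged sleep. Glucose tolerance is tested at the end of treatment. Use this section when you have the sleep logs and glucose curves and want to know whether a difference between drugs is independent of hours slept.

A camera cannot distinguish a sleeping mouse from one lying awake under sedation. Drugs differ in how much quiet wakefulness they cause, and sedating antihistamines such as promethazine deserve particular suspicion. Equal logs can thus conceal unequal sleep.

1. Record EEG/EMG together with video in a subset under all three treatments, keeping the project's doses and dosing hour. This step matters most, because validation in undrugged mice does not show how the software handles sedated ones. When reusing animals, include washouts and balance the sequence so that carryover and order do not mimic drug effects.

2. Tally wake, NREM and REM by hour, then by light and dark phase. Daily totals can hide an error concentrated in one phase. Added immobility during the active phase is a warning, but its absence does not excuse you from step 1.

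3. Subtract EEG sleep from video sleep to obtain the bias for every treatment and phase. The real gain is the video gain minus (drug bias − vehicle bias). Ordinary vehicle subtraction leaves that bracketed term in the result, however large the groups are. It can easily matter, since miscounting an extra five minutes of each waking hour adds an hour of false sleep in a mouse awake for half the day.

4. Estimate the between-drug differences in EEG total and NREM sleep, with confidence intervals. Call the doses matched only when these exclude any substantial share of the gain, because a nonsignificant test may simply be imprecise. If they do not, adjust doses using EEG.

5. Word the conclusion to fit. A confirmed match shows that duration alone is insufficient, although depth could differ. Without one, list extra sleep, changed architecture and direct metabolic action as open explanations.

Do not borrow a correction factor. Evidence on individual drugs is sparse, so measure the bias for each drug and dose.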